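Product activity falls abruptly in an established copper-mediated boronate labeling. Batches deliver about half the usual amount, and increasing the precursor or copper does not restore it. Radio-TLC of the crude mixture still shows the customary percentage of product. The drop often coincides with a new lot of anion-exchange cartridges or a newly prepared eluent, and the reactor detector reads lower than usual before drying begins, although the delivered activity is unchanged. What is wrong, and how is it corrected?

Fluoride is most likely being left on the anion-exchange cartridge. Normal radio-TLC conversion shows that the labeling still works, while the low reactor reading places the loss before drying. The weakly basic eluents used for copper chemistry have little margin, so a small change in cartridge or eluent can halve recovery.

Assay the eluted cartridge, the target water waste and the eluate, correcting to the same time. The location of the missing activity separates three causes.

1. Activity on the cartridge means incomplete elution. Remake the eluent, checking the salt, concentration, volume and especially water content. Confirm the conditioning procedure and sorbent mass, since both counterion and bed size affect release. Elute slowly, or in two portions with a 30 to 60 second pause.

2. Activity in the target water waste means poor trapping. Residual conditioning salt or channeling can cause breakthrough. Condition a fresh cartridge with the established salt, rinse with about 10 mL of water and load slowly.

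3. Little activity in either place suggests a transfer loss. Check the volume reaching the reactor, and look for leaking cartridge fittings or liquid held in lines and valves.

To separate cartridge from eluent, test the old and new cartridge lots with known good and suspect eluent, using small fluoride aliquots. No labeling is needed. Aim for trapping above 95% and elution around 90% or your historical value.

If the new lot still retains fluoride, elute in the reverse direction, use a smaller bed, or add more of a nonbasic salt such as potassium or tetrabutylammonium triflate. Slightly more water also helps, at the cost of longer drying. Avoid extra carbonate, which improves recovery but suppresses the copper reaction. Confirm any change with one full labeling, and make the elution test routine for each new lot or eluent batch.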